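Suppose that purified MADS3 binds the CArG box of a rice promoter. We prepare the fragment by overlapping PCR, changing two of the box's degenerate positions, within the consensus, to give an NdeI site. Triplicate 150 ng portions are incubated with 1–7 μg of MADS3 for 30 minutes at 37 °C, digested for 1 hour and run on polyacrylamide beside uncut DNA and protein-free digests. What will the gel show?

MADS3 bound to the box covers the NdeI site and obstructs cutting. Could the two substitutions have abolished binding? They would have to disrupt essential contacts, but they lie at positions where the consensus tolerates variation. A modest change in affinity would shift the amount of protein needed without changing the trend, particularly with protein in large molar excess.

The uncut control will therefore show one full-length band, and the protein-free digests will show two shorter fragments. As MADS3 rises from 1 to 7 μg, those fragments will fade and the full-length band will strengthen across the triplicates, levelling off if binding approaches saturation.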